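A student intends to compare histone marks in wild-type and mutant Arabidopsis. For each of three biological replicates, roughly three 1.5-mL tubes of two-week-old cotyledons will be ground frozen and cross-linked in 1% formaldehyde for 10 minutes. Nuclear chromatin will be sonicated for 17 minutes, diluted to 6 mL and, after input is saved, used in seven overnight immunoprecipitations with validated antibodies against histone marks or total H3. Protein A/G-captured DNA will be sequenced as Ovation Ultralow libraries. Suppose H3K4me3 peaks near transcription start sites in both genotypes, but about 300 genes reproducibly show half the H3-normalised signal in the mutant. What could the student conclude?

Enrichment near transcription start sites is the expected pattern for H3K4me3 and indicates that the immunoprecipitation worked in both genotypes. The question is whether anything other than reduced methylation could reproducibly halve the signal at about 300 genes.

One possibility is that these promoters carry fewer nucleosomes in the mutant, or are recovered differently after cross-linking and sonication. However, total H3 is precipitated from the same chromatin preparation, so changes in occupancy or recovery largely cancel in the ratio. A residual artefact would need to be twofold, specific to these loci and consistently associated with genotype, which is unlikely with identical processing. Viewing the H3 and H3K4me3 tracks separately will show which drives the change.

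Another consideration is that sequencing without a spike-in measures relative enrichment. A uniform genome-wide change in H3K4me3 would largely disappear during library scaling, and dividing by H3 would not restore it. This limits claims about absolute levels, but a scaling factor acts on all genes and cannot single out 300 among many thousands of otherwise similar peaks.

The student can conclude that the mutant has about twofold less H3K4me3 per unit of H3 at these genes, relative to the rest of the genome, in two-week-old cotyledons, while the mark's general targeting to start sites is preserved. This is an average across the tissue's cells. It shows that the mutation affects the mark at these loci, but does not establish whether the gene product acts there directly, or whether the loss causes or follows reduced transcription. Expression measurements and binding data for the affected protein would be the next steps towards that mechanism.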